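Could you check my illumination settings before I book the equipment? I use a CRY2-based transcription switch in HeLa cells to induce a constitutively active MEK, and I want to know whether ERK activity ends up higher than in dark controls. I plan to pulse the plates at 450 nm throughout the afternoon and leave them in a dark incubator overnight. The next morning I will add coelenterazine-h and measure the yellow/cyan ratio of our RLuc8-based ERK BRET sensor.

Stimulating near CRY2's absorption peak at 450 nm is the natural choice, and it is right here. Such light causes trouble when it strikes RLuc8 and coelenterazine-h during a recording, because cyan emission dims for up to about two minutes and inflates the ratio. That would call for a brief 490 nm pulse. Your illumination ends the day before you add substrate and read, so this suppression cannot reach your measurement. Keep your settings, give lit and dark plates the same substrate incubation, and compare their ratios as planned.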